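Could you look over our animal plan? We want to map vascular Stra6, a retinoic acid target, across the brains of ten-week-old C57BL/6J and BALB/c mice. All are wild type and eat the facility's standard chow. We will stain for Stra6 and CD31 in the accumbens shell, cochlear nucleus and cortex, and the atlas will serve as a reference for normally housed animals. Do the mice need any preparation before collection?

They need no special preparation. Chow becomes a problem when you delete a receptor after its target is already expressed and then infer dependence from what remains. In mouse accumbens shell and cochlear nucleus vessels, deleting endothelial RARγ on chow leaves much of the Stra6 staining weeks later, even though early induction largely requires that receptor. That question calls for withholding vitamin A, deleting and then refeeding.

Your mice are wild type, and you are asking where the protein is under normal housing. Chow is the very condition you want to describe.

Match the strains for age, sex and chow formulation. Cut sections at matched anatomical levels, stain both strains in the same batches, and hold imaging settings constant. In each region, measure the percentage of CD31-positive vessel length that carries Stra6, scoring strong and weak staining separately with the strain concealed. Average the sections within each mouse so that the animal is your replicate.

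Keep them on their usual food and collect at ten weeks.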